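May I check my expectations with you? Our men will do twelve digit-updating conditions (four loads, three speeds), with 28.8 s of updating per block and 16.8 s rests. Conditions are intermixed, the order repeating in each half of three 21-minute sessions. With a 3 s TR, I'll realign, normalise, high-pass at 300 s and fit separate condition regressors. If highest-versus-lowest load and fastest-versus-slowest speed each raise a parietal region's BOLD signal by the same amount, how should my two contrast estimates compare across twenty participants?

Let's put the timing on the board. A block plus rest takes 45.6 s, so twelve take about 547 s, and each condition recurs roughly every nine to ten minutes. That is longer than the 300 s cutoff, so we should ask whether the filter could remove more of one effect than the other.

Our contrasts, though, pool several intermixed conditions. The highest load appears three times per cycle and the fastest speed four times, as short blocks separated by rest. Much of their variation therefore lies at periods well below 300 s. A serious loss would require the levels of one factor to be clustered into long stretches, which intermixing avoids. Also, a standard analysis filters the regressors along with the data, so losing some slow variation costs precision without systematically shrinking the fitted amplitude. The 3 s TR samples these blocks comfortably.

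Next we can ask whether four loads against three speeds makes the comparison uneven. The load contrast averages three conditions on each side, giving 18 blocks per side over the experiment. The speed contrast averages four, giving 24. With the usual averaging weights of plus and minus one third for load and one quarter for speed, both are on the same scale. The load estimate has a within-person standard error roughly 15% larger, depending on the exact order, and variation between people will dilute that difference at group level.

We should therefore expect the two contrast estimates to be about equal on average across your twenty participants, differing only by sampling noise. The speed estimate may be slightly more precise, but neither should be systematically reduced by this design or filter.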